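A transgenic plant can have abundant transcript in its leaves, and be making the protein there, yet give a blank leaf western blot. This happens in wheat constitutively expressing the HA-tagged transcription factor PLATZ1. Leaf cells make the protein, but the proteasome helps keep it below detection. The same protein is detectable without any inhibitor in shoot apices with their nodes and in young stems, where the native gene is active. If you screen stable overexpression lines by the usual leaf blot, you risk discarding useful lines or rebuilding a construct that already makes protein. The warning sign is high transcript with no band.

1. Run a pilot blot before screening. From one transcript-positive line, load equal total protein from expanded leaves and from the tissue where the native gene is most active, alongside matching nontransgenic tissues and a positive control.

2. For PLATZ1, workable samples are the shoot apex with its unelongated nodes at the four-leaf stage (Waddington 3), or stems just starting to elongate. Expect the tagged protein at 32 kDa. It may be more stable in these tissues than in leaves, although they could simply make more of it.

3. When leaves have transcript but no band, block the proteasome in living cells. Prepare leaf protoplasts from the stable line, treat them with 50 µM MG132 or DMSO alone, and extract protein at zero, two and four hours. Tagged PLATZ1 is detectable at two hours with MG132 but not with DMSO alone, and the band strengthens by four hours.

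4. Do not take a successful transient assay as evidence that leaf sampling will work. Transfected leaf protoplasts give a strong PLATZ1 band without inhibitor, even though the same construct gives none in expanded leaves of stable plants.

5. As the first approach to try for screening, sample all lines at one stage in a tissue that gave a clear, specific band in the pilot. Use leaves if they did.

This pattern is known for one tagged protein in expanded seedling leaves. For other regulatory proteins, untagged versions, other species or younger leaves, run the pilot before trusting leaf blots, and treat native expression only as a first guess at where the protein will accumulate. If a line has abundant transcript and a blank leaf blot, keep it until you have blotted the tissue of highest native expression and tried MG132 on its living cells.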